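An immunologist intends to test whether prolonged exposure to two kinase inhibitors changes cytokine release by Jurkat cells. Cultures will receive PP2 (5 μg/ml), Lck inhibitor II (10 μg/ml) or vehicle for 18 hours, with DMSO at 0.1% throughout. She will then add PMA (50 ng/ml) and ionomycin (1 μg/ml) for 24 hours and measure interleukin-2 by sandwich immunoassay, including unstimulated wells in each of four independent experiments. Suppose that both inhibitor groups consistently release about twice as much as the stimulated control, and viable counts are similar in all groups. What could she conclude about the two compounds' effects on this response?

The relevant comparison is between each inhibitor and the stimulated vehicle control. DMSO can influence signalling, but 0.1% is generally well tolerated by Jurkat cells, and every group receives the same amount. Any shift it causes in the baseline is shared and cannot account for a twofold difference between groups. Similar viable counts argue against extra cells explaining the extra cytokine, the unstimulated wells show basal release, and agreement across four independent experiments makes chance an unlikely explanation.

The direction is also compatible with the compounds' known activity. PMA and ionomycin act downstream of Lck, so inhibiting that kinase need not block this response. The experiment measures the effect of each compound, leaving the responsible target as a separate question.

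She can conclude that, at the doses tested, 18 hours of pretreatment with either PP2 or Lck inhibitor II roughly doubles the interleukin-2 released by Jurkat cells in response to PMA and ionomycin.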